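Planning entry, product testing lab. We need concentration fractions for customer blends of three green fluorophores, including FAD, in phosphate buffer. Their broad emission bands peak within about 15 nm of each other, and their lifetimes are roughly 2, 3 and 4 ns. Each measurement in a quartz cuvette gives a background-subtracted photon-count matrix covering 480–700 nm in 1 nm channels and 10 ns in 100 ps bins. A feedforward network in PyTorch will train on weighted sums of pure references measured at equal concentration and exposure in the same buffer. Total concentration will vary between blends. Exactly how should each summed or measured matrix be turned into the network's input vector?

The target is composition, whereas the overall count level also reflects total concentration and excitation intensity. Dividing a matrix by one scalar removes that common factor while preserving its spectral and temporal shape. Is the spectral shape safe to preserve? Bands only 15 nm apart make different compositions look much alike, so a slight discrepancy between a real blend and its synthetic counterpart could be read as a sizeable shift in fractions. A network trained on exact sums has no reason to distrust that cue. The lifetimes of 2, 3 and 4 ns can carry the answer without it.

Whether this matters in a matched buffer cannot be calculated beforehand. The guidance is empirical and still thin: retaining similar spectra tends to give errors of roughly ten percentage points on real blends, and equalising the well-lit channels can remove most of that. Dim channels would only contribute amplified noise. Summing must precede scaling, so that relative brightness is retained and the labels remain concentration fractions.

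Sum the raw references, then treat summed and measured matrices identically. Discard dim channels using one fixed mask, divide each remaining decay by its own peak height, smoothed across wavelength, and flatten in a fixed order. Synthetic tests may conceal bias, so check this against single-scalar normalisation on several real blends of known composition.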